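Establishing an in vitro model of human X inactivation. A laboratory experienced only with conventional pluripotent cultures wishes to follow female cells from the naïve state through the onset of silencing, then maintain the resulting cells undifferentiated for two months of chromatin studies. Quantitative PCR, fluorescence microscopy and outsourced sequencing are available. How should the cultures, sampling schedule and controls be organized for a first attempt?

I would obtain an established female naïve line, capacitate it, and maintain it in E8 medium. Avoid XAF (XAV939, activin A and FGF2) for maintenance, because the inactive X erodes faster in it and XIST can be lost entirely within your two months. Resetting cells yourselves adds about two months and is best reserved for when a particular genotype matters. Choose a karyotypically normal line with known heterozygous X-linked SNPs, such as naïve H9.

Grow the cells on irradiated MEFs at 5% oxygen in PXGL (N2B27 with 1 µM PD0325901, 2 µM XAV939, 2 µM Gö6983 and 10 ng/mL LIF). Feed daily, split every three to five days with 10 µM Y-27632, and bank before starting. Then deplete the feeders and capacitate on Geltrex or laminin in N2B27 with 2 µM XAV939 for ten days. Transfer to E8 on Geltrex and handle them like your conventional cultures.

Sample on days 0, 2, 4, 7, 10, 14 and 21, then fortnightly, collecting RNA and coverslips each time. Use qPCR for XIST, naïve markers (KLF17, DPPA5), OTX2 and OCT4, and combine H3K27me3 staining with XIST RNA-FISH. Naïve human cells can express XIST from an active X, so establish silencing by nascent RNA-FISH for genes such as HUWE1 and ATRX, looking for two spots becoming one in at least 100 nuclei. Send days 0, 10, 21 and the endpoint for allele-specific RNA sequencing. Random inactivation looks biallelic in bulk, so allelic chromatin work needs clones or a demonstrably skewed population.

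Run one pilot, then three independent transitions. Include female fibroblasts as the inactive X control, male cells as the negative, and cells kept in PXGL as the baseline. Check karyotype at both ends, because X loss mimics silencing.

The main risk over two months is erosion, even in E8. Its advantage may not hold in every line, so run the pilot for the full period. Score erosion by loss of both XIST clouds and H3K27me3 foci. If you also probe XACT, two signals alone do not mean erosion, because it can persist on a newly inactivated X. Freeze plenty of vials once silencing is confirmed, harvest chromatin early (CUT&RUN needs roughly 100,000 to 500,000 cells per mark), and rethaw if the eroded fraction keeps rising or biallelic expression returns. If silencing remains incomplete at day 21, differentiate a sister well to test whether the line can complete it.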